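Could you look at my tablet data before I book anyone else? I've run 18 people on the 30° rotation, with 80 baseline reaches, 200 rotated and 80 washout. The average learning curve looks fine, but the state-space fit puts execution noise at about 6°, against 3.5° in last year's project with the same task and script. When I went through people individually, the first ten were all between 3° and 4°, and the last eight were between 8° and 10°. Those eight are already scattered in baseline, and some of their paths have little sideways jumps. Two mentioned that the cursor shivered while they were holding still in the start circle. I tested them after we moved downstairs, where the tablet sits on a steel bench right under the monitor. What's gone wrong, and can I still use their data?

The downstairs setup is almost certainly corrupting the position signal. Most pen tablets sense the pen electromagnetically, and a shivering cursor at rest suggests interference. The monitor or its power supply is likeliest, followed by the steel bench, then noisy power or grounding in the new room.

Hold off booking and tape the pen in place. Record 30 seconds of raw coordinates at the start and target positions, then repeat with one change at a time:

- Switch the monitor off while still logging. If the jitter stops, move it and its power brick at least half a metre away, or swap monitors.
- Put the tablet on a wooden table at the same distance from the monitor. If that helps, keep it off the steel.
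- Try another USB cable, port and mains socket, or a laptop on battery, and keep whichever is quiet.

If nothing helps, test it upstairs and with a spare pen, in case something was damaged in the move. You want readings steady to a few tenths of a millimetre and clean lines along a plastic ruler. Then check that a colleague's baseline is back around 3° to 4°.

Your first ten are fine. I'd exclude the last eight from the noise estimates and individual learning parameters, because the model counts tablet error as execution noise. Going from 3.5° to 9° implies about 8° of added noise, too much to subtract reliably. They also saw the jitter, which may have changed how they learned.

Their block averages and aftereffects may still serve as a secondary analysis. If you saved trajectories, remove the spikes with a short median filter, low-pass at about 10 Hz and recompute the angles identically for all 18. Report results with and without the eight, excluding by testing location, and replace them if noise is your main outcome.

From now on, start each session with a ten-second stationary pen recording.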